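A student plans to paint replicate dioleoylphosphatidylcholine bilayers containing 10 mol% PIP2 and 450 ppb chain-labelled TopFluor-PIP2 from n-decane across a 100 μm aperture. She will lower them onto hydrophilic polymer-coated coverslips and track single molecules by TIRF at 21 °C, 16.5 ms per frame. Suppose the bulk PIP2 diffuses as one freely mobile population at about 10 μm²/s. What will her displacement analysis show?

Let's first ask whether anything makes the probe behave differently from the bulk lipid. TopFluor sits on a chain, leaving the headgroup intact, and diffusion in a fluid bilayer depends only weakly on such a modest size change. Retained decane alters thickness and viscosity, but labelled and unlabelled PIP2 experience that together. The hydrated polymer keeps both off the glass, and substantial headgroup pinning would contradict our premise of free bulk diffusion. We might see occasional stuck spots or solvent lenses, but hardly a substantial second population.

Next we check crowding. At roughly 0.7 nm² per lipid, 450 ppb gives about 0.6 probes per μm² per leaflet. The root-mean-square step is about 0.8 μm, so tracks could initially be mislinked. However, single-molecule illumination typically bleaches dyes within seconds or less, while replenishment across this membrane takes tens of seconds. The field should soon thin out enough to track.

Finally, we consider the camera. Exposure throughout each frame reduces the single-step mean squared displacement by up to a third, while localisation error adds a little back. Both change the intercept against lag time, leaving the slope intact.

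We therefore expect one mobile population, with a single-component step distribution and a linear mean squared displacement rising by about 0.66 μm² per frame. Using well-separated spots away from the rim and fitting with a free intercept, she should recover about 10 μm²/s.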